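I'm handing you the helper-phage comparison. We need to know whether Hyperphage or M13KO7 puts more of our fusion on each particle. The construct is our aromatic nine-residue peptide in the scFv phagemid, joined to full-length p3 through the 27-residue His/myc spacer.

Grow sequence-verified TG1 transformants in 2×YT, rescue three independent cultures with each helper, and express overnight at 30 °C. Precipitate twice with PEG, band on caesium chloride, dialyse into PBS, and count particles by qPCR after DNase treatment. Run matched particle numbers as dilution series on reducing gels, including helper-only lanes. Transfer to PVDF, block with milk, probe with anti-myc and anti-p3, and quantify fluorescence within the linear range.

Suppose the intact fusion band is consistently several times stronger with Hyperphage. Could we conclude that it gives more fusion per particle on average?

Fusion per particle is a ratio, so I want to see whether either half could be wrong by several times while the blots look clean.

The peptide and spacer add only roughly four kilodaltons to p3, so the fusion might run close to the wild-type p3 supplied by M13KO7. That would matter if anti-p3 were the only probe. Here anti-myc identifies the fusion regardless of separation, and the helper-only lanes test for cross-reaction. The aromatic peptide might affect transfer or membrane binding, but the same denatured protein is being measured in both preparations. Proteolysis could remove the tag, although that would be a real loss of intact fusion.

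Could the signal come from fusion that is not on phage? Aggregates and membrane fragments can accompany PEG precipitation, but caesium chloride banding should remove most of them. A severalfold excess surviving in only one arm seems unlikely.

The particle count is harder to check, because qPCR measures protected genomes. Hyperphage supplies no functional p3 gene, and a shortage of p3 can produce long particles containing several genomes. That would overestimate Hyperphage particle numbers and underload those lanes, shrinking the apparent advantage. The opposite error could arise if a phagemid-specific assay missed particles carrying helper genomes. However, both helpers favour phagemid packaging, and uncounted particles would have to dominate the Hyperphage preparation to explain the result. Such overloading would also raise total p3 in step with myc, which the anti-p3 channel would reveal. DNase deals with free DNA, and counting genomes avoids the infectivity differences that distort colony titres.

I would therefore accept the conclusion without changing the plan. I am quite confident that a consistent, severalfold stronger band within the linear range would mean more intact fusion per particle, on average, with Hyperphage. It also fits the mechanism, since no wild-type p3 competes for incorporation, and the risk of a counting or purification artefact that large appears low.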